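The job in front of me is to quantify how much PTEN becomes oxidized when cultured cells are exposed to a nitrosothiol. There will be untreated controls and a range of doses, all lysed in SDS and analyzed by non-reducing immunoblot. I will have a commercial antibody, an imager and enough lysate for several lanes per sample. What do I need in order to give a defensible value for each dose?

I should run every lysate with and without DTT, and let that comparison choose the calculation. The standard oxidized/(oxidized + reduced) ratio is only right if I see both forms equally well. In rat aortic smooth muscle cells exposed to S-nitrosocysteine, one rabbit monoclonal sees the oxidized form poorly. The reduced band fades, little appears in its place, and the ratio comes out too small. Other antibodies, cells and oxidants are an open question, so mine need checking.

At the bench, I will make three aliquots of each sample, including the controls. One stays without reductant, one receives DTT and one receives ascorbate. A workable treatment is 20 mM of either for 30 minutes at 25°C on a shaker. Then I quench with non-reducing sample buffer containing 100 mM maleimide.

This leaves thiols free during lysis, so it won't prove that the bond existed in the living cell. If I choose to alkylate at lysis, I have to clear the excess before reducing.

Equal loads go on a single gel, and I will image the lanes from top to bottom. Each signal gets divided by that lane's total protein. I must never normalize to the combined PTEN bands, which would shrink along with any protein I fail to see.

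Next I ask whether DTT brings every dose back to the control level. If it can't, I go looking for protein loss, irreversible oxidation or incomplete reduction. If DTT works and ascorbate doesn't, that points to a disulfide, although I first need to see my ascorbate reduce a known S-nitrosothiol.

Finally, I add the PTEN bands in each no-reductant lane. Where those sums match the DTT signals across all doses, the ratio stands. If they come up short and DTT restores the signal, I will report 100 × (1 − treated/untreated) for the reduced band without reductant, as an uncalibrated index of oxidation.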